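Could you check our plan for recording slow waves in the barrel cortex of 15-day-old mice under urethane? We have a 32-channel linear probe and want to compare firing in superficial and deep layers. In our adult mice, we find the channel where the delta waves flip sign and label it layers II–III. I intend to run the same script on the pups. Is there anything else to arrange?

Check that label anatomically first. In urethane-anaesthetised rats, hindlimb cortex delta reverses in layers II–III in adults but in IV–V at two weeks, when upper- and middle-layer excitatory currents contribute little. If immature pathways are responsible, your mice could show a similar shift, and the script would call middle layers superficial.

Record two or three pups with the probe spanning the cortex and a neck reference. Measure the reversal's depth from the pia, then identify its layer from a dye-marked track, correcting for shrinkage. Put that layer into your pup script.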